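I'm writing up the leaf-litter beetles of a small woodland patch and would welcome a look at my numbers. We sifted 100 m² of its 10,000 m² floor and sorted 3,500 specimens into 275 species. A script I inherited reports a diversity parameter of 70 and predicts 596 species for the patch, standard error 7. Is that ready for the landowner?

Not yet. Seven is √(α ln 2), Fisher's limiting value, which disregards your sifting just 1%. Recalculate from your s species, n specimens, sifted area a and total area A:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Here S = 596, α = 70, U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω). The standard error quadruples to about 29. Tell the landowner roughly 540 to 650 species, provided logseries abundances hold throughout and clumping is negligible.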